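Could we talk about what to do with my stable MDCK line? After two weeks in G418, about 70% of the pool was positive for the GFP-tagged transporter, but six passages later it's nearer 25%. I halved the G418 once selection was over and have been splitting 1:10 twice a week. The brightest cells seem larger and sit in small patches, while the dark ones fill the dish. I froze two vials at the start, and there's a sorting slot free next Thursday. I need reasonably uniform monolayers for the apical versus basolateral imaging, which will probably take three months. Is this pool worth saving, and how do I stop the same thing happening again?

Yes, it's worth saving, but I'd derive clones from the early freeze. Dark cells are probably outgrowing the expressers, helped by weaker selection, so a sorted pool may drift again.

Thaw one vial now into full-strength G418, keeping the current pool as backup. On Thursday, sort single cells into two or three 96-well plates with conditioned medium. Gate on moderate GFP, since those large, very bright cells may be stressed or dividing poorly. Collect a bulk positive population too, for pilot imaging during the month or so that cloning takes.

Screen about a dozen clones on filters for uniform expression, ZO-1 staining and resistance comparable to the parent line. Keep three, so you can show that localisation isn't a clonal quirk.

Freeze ten early vials of each, maintain full selection, check GFP by flow every couple of weeks, and thaw afresh every six to eight passages or below 90% positive.

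If clones also fade, try 2 to 5 mM sodium butyrate overnight. Recovery suggests silencing, though butyrate can alter the cells you're imaging. If expressers consistently grow poorly, switch to an inducible construct.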